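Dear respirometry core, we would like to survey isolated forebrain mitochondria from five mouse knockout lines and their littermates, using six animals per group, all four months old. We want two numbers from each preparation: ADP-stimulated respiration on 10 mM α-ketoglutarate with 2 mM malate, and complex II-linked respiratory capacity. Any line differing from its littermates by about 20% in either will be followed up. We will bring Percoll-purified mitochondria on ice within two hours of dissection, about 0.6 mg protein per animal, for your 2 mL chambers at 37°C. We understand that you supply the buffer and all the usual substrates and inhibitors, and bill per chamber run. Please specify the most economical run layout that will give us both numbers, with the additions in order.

The cheapest candidate is one run per animal: your substrates, then ADP, then rotenone and succinate. Assuming each line has its own six littermates, that is 60 runs against 120, so I would want a good reason to split it.

Material does not decide it, since about 0.1 mg per chamber should give a good signal and you have 0.6 mg. Oxygen should last through a short sequence at that loading, and we could reoxygenate. Residual respiration on α-ketoglutarate is not much of a worry either, because rotenone stops NADH oxidation and so stalls its dehydrogenase.

What I cannot remove is the first pair of substrates. Malate at 2 mM is enough to depress succinate respiration. It competes with succinate for entry and gives rise to fumarate and to oxaloacetate, a tightly binding inhibitor of complex II to which brain mitochondria are quite susceptible. The first phase, with ADP keeping NADH relatively oxidized, favors oxaloacetate formation, and there is no added glutamate to remove it by transamination. Rotenone should then lower oxaloacetate, but the enzyme reactivates slowly and the malate stays. The second plateau could therefore look stable while falling short of capacity.

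Would that cancel against littermates? It would if the suppression were the same proportion in both, but it depends on dehydrogenase activity, transport and redox state, which your knockouts may alter. A change in your first number could then leak into the second, or a real complex II deficit could be blunted. With a 20% threshold and six animals per group, you have little room for either. Reversing the order does not help, because rotenone cannot be washed out.

I would book two chambers per animal, run side by side with about 0.1 mg each, for 120 runs. In the first, add buffer, mitochondria, 10 mM α-ketoglutarate with 2 mM malate, and then 2 mM ADP. In the second, add buffer, 0.5 µM rotenone, mitochondria, 10 mM succinate and 2 mM ADP, and read the plateau before finishing with antimycin A for background. I am fairly confident that this is the cheapest layout giving two independently interpretable numbers, though I cannot say how large the carryover error would be in your lines.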